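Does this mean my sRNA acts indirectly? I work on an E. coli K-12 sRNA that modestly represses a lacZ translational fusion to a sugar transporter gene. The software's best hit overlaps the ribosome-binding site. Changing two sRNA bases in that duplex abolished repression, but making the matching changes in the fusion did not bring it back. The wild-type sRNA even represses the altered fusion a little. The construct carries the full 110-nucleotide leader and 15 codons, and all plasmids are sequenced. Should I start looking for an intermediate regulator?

The telling detail is that wild-type sRNA still represses your altered fusion. The same sRNA bases may also pair somewhere else in that long leader. Your sRNA mutation would then break both duplexes, while your reporter mutation repairs only one. If full repression needs both, rescue fails even though your site is real. For now, call the result inconclusive.

1. Take the 10–15 sRNA nucleotides around your mutation and search the entire leader and early codons for complements, allowing wobble pairs. Mask the best hit, rerun the prediction, and look by eye too. Keep short, weak matches, even away from the ribosome-binding site. Everything else depends on this search.

2. Draw each duplex and mark the bases facing your two sRNA changes.

3. Pick substitutions that restore each duplex while preserving the Shine-Dalgarno core, start codon and local folding.

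4. If you find a second site, make one fusion altered there alone and another altered at both sites, with four changes in all.

5. Assay all four fusions, including wild type, with empty vector, wild-type sRNA and mutant sRNA. Fold repression is activity with empty vector divided by activity with sRNA. Use each fusion's own vector control, since leader changes can shift basal expression.

6. Read the panel as a whole. If only the combined fusion responds well to mutant sRNA and escapes wild type, both sites contribute. If each single-site fusion responds to both sRNAs, they are probably redundant.

7. Confirm the switch by gel shift, comparing both sRNAs on the combined mutant RNA.

Evidence for needing joint repair is thin, and in several targets either site suffices, so let your panel decide. Combined rescue would suggest two sRNAs bound at once, but proof requires stoichiometry. If there is no other site, or combined repair also fails, then consider misfolding, a wrong prediction or your intermediate regulator.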